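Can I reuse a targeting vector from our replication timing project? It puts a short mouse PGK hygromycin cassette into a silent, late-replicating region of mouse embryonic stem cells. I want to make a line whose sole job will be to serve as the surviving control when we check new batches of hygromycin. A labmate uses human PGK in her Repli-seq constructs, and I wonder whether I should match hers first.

Keep the mouse PGK vector and make the line as usual. All you need from these cells is drug resistance, and that promoter is fine for the purpose.

Your labmate's choice matters for a different question. In mouse embryonic stem cells, a retained mouse PGK cassette can cause a silent, late domain to replicate earlier. Someone testing a neighboring element could then attribute the marker's effect to that element. This is a reason to start timing experiments with a short, terminated human PGK cassette and to include a cassette-only control.

Your line will only be scored for survival in hygromycin. Even if its insertion site replicates earlier, you will have no timing result to misread. Swapping promoters would add cloning work and can lower marker expression, while Repli-seq would tell you nothing about a batch of drug.

Transfect, select at the concentration established for your cells, and include an untransfected dish to confirm killing. Then expand a healthy resistant clone and freeze it as your control stock.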